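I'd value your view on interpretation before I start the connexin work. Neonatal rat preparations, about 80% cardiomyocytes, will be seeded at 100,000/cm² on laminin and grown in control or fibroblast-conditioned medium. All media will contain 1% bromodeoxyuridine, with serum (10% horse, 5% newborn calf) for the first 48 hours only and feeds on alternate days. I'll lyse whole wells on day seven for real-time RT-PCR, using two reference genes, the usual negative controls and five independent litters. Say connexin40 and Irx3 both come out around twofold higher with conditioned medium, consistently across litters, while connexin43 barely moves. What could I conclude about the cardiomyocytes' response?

A whole-well lysate averages over every cell present, so let's ask whether a changed mixture could give us twofold without any cell changing its expression. We start at 80% cardiomyocytes, so even complete purity would give only about 1.25-fold enrichment. To get twofold, controls would have to fall to roughly 40% myocytes while treated wells stayed at 80%. Bromodeoxyuridine throughout and five serum-free days leave little room for that much overgrowth. We would also expect connexin43, which comes mainly from myocytes here, to shift with their share, and it barely moves.

Could a small population be responsible instead? Endothelial cells express connexin40, and a few native conduction cells will come through the isolation. Their share would have to roughly double in every litter, with division suppressed, and account for Irx3 too. Selective survival could contribute, but it is a less likely explanation than a coordinated rise in Irx3 and a conduction gene that it promotes.

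We are relying on the bromodeoxyuridine, so we should pin down its units. I take 1% to mean a dilution of stock, such as 10 mM diluted to the usual 100 µM. A literal 1% weight per volume would be about 33 mM and toxic, so write the final molarity into the protocol.

We could reasonably conclude that fibroblast-conditioned medium shifts the cardiomyocytes towards a ventricular conduction-like transcriptional programme, raising connexin40 and Irx3 about twofold without a general rise in connexins. Flat connexin43 fits, since Purkinje cells express it too. The average cannot tell us whether most myocytes respond modestly or a few respond strongly, or whether they conduct differently. Co-staining connexin40 with troponin T would be the natural next step.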